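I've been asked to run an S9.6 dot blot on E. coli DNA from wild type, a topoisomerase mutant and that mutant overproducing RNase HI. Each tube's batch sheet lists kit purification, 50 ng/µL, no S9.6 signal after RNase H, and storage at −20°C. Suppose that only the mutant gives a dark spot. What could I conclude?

I'd be naming a whole signal after one ingredient, which overstates it whenever something else registers too. Protein that survives an external protease gets called "injected" into host cells, for instance, though engulfed bacteria shelter some and may explain a difference between cell lines.

My equivalent would be double-stranded RNA, which survives kit RNase A, binds S9.6, and can rise in the mutant and fall with rescue. That is why such blots normally need RNase III digestion, with only the RNase H-sensitive signal counted.

But interfering RNA would still show after RNase H, and these very batches go blank. Hybrid accounts for essentially all their signal. I'll spot equal amounts on one membrane and probe as usual. That pattern would mean that the mutant's DNA holds more hybrid, and that overproduction lowers it.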